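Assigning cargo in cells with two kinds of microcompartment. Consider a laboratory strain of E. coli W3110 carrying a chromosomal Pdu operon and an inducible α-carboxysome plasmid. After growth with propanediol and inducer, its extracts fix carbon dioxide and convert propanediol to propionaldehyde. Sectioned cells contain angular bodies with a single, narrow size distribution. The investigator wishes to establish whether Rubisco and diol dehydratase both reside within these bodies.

Cargo data arise from breaking cells, recovering particles and assaying whatever survives, so they reflect the procedure as well as the cell. Co-expressed carboxysomes and Pdu compartments can share dimensions and shell proteins, yet each standard purification may yield only its own enzyme. Since the cause is unknown, no intermediate recipe can be presumed to capture both. Divide the unlysed culture and apply both procedures unmodified.

To isolate carboxysomes:
1. Wash one portion in TEMB (10 mM Tris-HCl pH 8.0, 1 mM EDTA, 10 mM MgCl₂, 20 mM NaHCO₃).
2. Sonicate in TEMB containing 10% CelLytic B and protease inhibitors, for twelve cycles of 30 seconds on and 30 off.
3. Centrifuge for 10 minutes at 12,000 × g, then spin the supernatant at 47,000 × g, initially for 30 minutes.
4. Layer the pellet, resuspended in TEMB, over 10–50% sucrose. After 30 minutes at 105,000 × g, immunoblot the fractions, expecting particles around 40%.

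To isolate Pdu compartments:
1. Rinse the remaining cells twice in 50 mM Tris-HCl pH 8.0, 500 mM KCl, 12.5 mM MgCl₂ and 1.5% 1,2-propanediol.
2. Combine two parts of this buffer with three of B-PER II. For every 400 mL of culture, add 25 mL containing 25 mg lysozyme, 2 mg DNase I, 5 mM mercaptoethanol and protease inhibitors. Agitate gently at room temperature for 50 minutes.
3. Remove debris for 10 minutes at 12,000 × g, then sediment particles for 20 minutes at 20,000 × g.
4. Rinse with the buffer-detergent mixture and take up in 0.2 mL of 50 mM Tris-HCl pH 8.0, 50 mM KCl, 5 mM MgCl₂ and 1% propanediol. Clear three times for one minute at 12,000 × g.

Examine each preparation for both activities, both shell families and integrity by electron microscopy. Seek any absent enzyme in the lysate and rejected fractions. Use two-colour imaging of whole cells to look for shared cargo, which purification cannot exclude.

This selectivity is known for one compartment pair in Salmonella only. Confirm it here by subjecting single-operon strains to both procedures.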